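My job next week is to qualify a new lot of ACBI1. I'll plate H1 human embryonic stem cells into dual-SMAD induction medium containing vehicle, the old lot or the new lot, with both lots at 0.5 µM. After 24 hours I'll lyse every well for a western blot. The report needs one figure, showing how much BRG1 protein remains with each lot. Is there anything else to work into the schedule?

Losing BRG1 quickly and changing cell fate are separate outcomes. In this culture, ACBI1 first added at induction removes the protein but yields no crest cells or rise in dorsal markers. If I were scoring those, I would begin dosing a day beforehand.

My wells all become lysate, though, and my report concerns only remaining protein, which the blot measures directly. Dosing at plating serves that purpose. I'll keep the schedule, normalize BRG1 to the loading control, and report each lot as a percentage of vehicle.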